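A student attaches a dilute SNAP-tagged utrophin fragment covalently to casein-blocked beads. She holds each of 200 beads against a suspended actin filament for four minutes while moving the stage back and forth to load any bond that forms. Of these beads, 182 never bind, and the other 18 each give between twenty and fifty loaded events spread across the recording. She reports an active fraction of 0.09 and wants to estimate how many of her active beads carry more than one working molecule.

A firmly anchored molecule survives a pull and can bind again, whereas one torn from the bead cannot.

**Question 1. When does counting every bead that binds overstate the active fraction?**

It does so when some beads bind once and then fall silent, probably because load strips off protein that was only adsorbed to the blocking layer. Ligand-free beads incubated with the full fusion test for this, and requiring repeated events keeps such beads out of the active count.

**Question 2. Does this student's count need correcting?**

No. Every bead that bound did so at least twenty times, so there are no one-off beads to remove. Her fraction stands at f = 18/200 = 0.09.

**Question 3. What share of her active beads should carry several molecules?**

The ordinary Poisson calculation applies. Mean occupancy is λ = −ln(0.91) = 0.094, and the share is 1 − λexp(−λ)/f, or just under 5%. That is about one of her 18 beads. She can go on to the usual lifetime analysis of beads that always release in one step, although these counts do not establish that the binding unit is a monomer.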